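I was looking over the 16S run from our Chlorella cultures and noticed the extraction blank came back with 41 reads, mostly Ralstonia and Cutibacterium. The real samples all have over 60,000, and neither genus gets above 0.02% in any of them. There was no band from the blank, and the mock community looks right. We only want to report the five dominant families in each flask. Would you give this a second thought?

No, that is a clean result. Ralstonia and Cutibacterium are common reagent and skin contaminants, and 41 reads against more than 60,000 is ordinary background. At 0.02% or less, neither will affect your five dominant families, and the mock supports the rest of the workflow.

Go ahead with the analysis and mention the blank and mock in your methods. Just remove Chlorella chloroplast and mitochondrial reads before calculating the family percentages.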